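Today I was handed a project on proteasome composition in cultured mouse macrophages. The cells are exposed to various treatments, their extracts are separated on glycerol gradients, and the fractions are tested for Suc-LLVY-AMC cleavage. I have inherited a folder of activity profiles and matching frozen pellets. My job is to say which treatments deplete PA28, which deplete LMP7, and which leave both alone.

These profiles arise when proteasomes sediment through glycerol and then release fluorescent AMC from the peptide. Every active particle contributes, so I need to think about what remains after either protein disappears.

Cores made without LMP7 contain β5 and still cut the peptide. PA28 stimulates purified cores strongly, yet its removal can leave a macrophage peak almost intact. Perhaps 19S-capped particles supply most of the signal, but that is untested. Either way, the folder cannot settle my question. I need both proteins blotted in every sample, including those with ordinary profiles.

I also need wild-type cells and a knockout for each protein before I score anything. Support for the PA28 behavior is limited, and other labs' LMP7 findings point down, up or nowhere, for reasons still unknown. My own controls and their replicate spread will set the thresholds, although brief or incomplete depletion may not mimic them.

I will freeze and thaw the pellets in low-salt buffer with 2 mM ATP, roughly 1 mM MgCl2 and 10% glycerol, keeping whole lysate for the PA28β and LMP7 blots. Matched protein loads will go onto 20–40% glycerol gradients with ATP and magnesium for 20 hours at 280,000 g. I will assay fractions at 37°C for 30 minutes with roughly 100 μM peptide. After locating the control peak, probably at 31–33% glycerol, I will total that region for each sample and divide by the control total.

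Weak PA28β with preserved activity will count as PA28 depletion, and LMP7 calls will rest on its band alone. Weak PA28β with a clearly smaller peak will make me suspect another defect. Since inhibition or core loss could lower cleavage, I will follow up hits with core α-subunit blots and native gels for α4, Rpt6 and PA28β. I must also note that normal lysate PA28β cannot exclude selective PA28α loss or a docking failure.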